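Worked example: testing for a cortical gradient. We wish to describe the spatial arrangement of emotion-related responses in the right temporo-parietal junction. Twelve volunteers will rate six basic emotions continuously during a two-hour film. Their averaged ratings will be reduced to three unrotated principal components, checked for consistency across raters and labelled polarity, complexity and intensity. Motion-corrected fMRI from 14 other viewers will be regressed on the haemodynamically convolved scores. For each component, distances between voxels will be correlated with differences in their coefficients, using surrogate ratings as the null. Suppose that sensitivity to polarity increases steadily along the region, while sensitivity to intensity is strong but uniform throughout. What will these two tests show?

Let's sketch two coefficient maps: a ramp for polarity and a high, flat plateau for intensity. We take pairs of voxels and ask whether their coefficients differ more as they get farther apart. On the ramp they do. On the plateau the shared response subtracts out, however strong it is, and we are left with differences in estimation noise.

That noise is spatially smooth, so even the plateau can give a positive correlation. Does our null account for it? Provided the surrogates preserve the ratings' autocorrelation and go through the same convolution and regression on the same images, they inherit essentially the same smoothness. They may also pick up a little of the polarity ramp by chance, which makes the test somewhat conservative. Over two hours, though, those copies should be faint and noisy beside the real ramp.

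Now, what does real intensity have that a surrogate lacks? It has a large mean response, which local differences in vascular gain or grey-matter content could multiply into spatial structure. That wouldn't cancel against the surrogates. To mimic a gradient, however, the gain would have to vary across the region in a more orderly way than the already smooth null maps. Much of that variation is patchy, and nothing here suggests a regional trend. Expressing responses as percentage signal change and inspecting the map are reasonable checks, but we have no reason to overturn the supposed uniformity.

So we expect polarity to show a positive distance correlation that exceeds its surrogate null, and intensity to show a smaller correlation that is not significant, apart from the usual chance of a false positive. The intensity result would mean no evidence of a gradient, even though the region responds strongly. We would demonstrate that response by testing the mean coefficient, and plot polarity coefficients against position to show the direction and steadiness of their change.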